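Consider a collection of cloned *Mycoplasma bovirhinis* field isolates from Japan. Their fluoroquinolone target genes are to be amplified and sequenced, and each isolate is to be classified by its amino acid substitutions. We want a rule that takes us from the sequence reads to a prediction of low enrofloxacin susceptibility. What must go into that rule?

A sequence read arises when primers bind a matching template and copy it, so it carries no information about a gene that fails to amplify. Most Japanese isolates have a divergent homolog, parC′, usually in addition to parC, and a parC-specific reaction leaves it unread.

Let G mean a GyrA Ser83 change, C a ParC Ser80 change, and P a ParC′ Ser80 change, all in *E. coli* numbering. Fluoroquinolones act on gyrase and topoisomerase IV, and altering both usually raises MICs more than altering one. This suggests the rule "G and C."

However, G with P also goes with high enrofloxacin MICs, whereas G alone goes with lower ones. Those two genotypes give identical results at the scored gyrA and parC positions. No reinterpretation of those results can separate them, and about half of all double mutants are lost this way. P must therefore be observed directly, and the rule becomes:

**Predicted low susceptibility = G and (C or P).**

Amplify gyrA, parC and parC′ separately with specific primers, sequence each product, and classify every isolate by this expression.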